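Can a drug work while its assay says that it hasn't? Compounds that stop HIV's structural protein attaching to membranes can halt particle release, yet leave more of that protein in the culture fluid. Unassembled protein probably leaks out, and the antibody detects both forms. Pelleting the particles separates them.

Any signal with a second source can persist after its intended source has been shut down.

**Exercise**

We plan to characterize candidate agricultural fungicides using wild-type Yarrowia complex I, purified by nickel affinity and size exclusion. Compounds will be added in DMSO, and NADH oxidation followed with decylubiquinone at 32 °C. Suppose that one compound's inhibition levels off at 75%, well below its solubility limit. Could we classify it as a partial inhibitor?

**Solution**

The surviving rate need not belong to the target. Complex I turnover corresponds to the particles, and turnover by the alternative dehydrogenase NDH2 to the loose protein. If the compound spares NDH2, complete inhibition will look partial, and we might discard a good candidate.

NDH2 can accompany complex I through both purification steps in varying amounts, which also makes inactive mutants seem active and piericidin-resistant. We can separate the signals without another spin, because NDH2 essentially does not accept deamino-NADH. Repeat the titration with that donor at 200 µM, including wells with 1 µM piericidin A. Call the inhibition partial only if its plateau lies clearly above the piericidin baseline, and leave rates near that baseline unnormalized to enzyme content.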